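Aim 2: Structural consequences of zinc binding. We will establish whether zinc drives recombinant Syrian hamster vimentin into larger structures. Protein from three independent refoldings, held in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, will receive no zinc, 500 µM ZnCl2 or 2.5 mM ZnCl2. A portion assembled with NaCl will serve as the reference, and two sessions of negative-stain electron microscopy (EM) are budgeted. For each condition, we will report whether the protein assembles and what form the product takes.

Zinc-induced assembly will be scored by light microscopy of unwashed samples assembled on glass slides, backed by pelleting. Zinc makes this protein associate reversibly in solution and produces long, thick fibres on glass, yet fixed negative-stain grids show only scarce, heterogeneous material. Scoring grid coverage could therefore lead us to report a failure that has not occurred.

Primary outcome. We will place 5 µL of 10 µM vimentin on a slide and add 5 µL of 1 mM or 5 mM ZnCl2 to reach the two final concentrations. After mixing with the tip, adding a coverslip and waiting 15 minutes at room temperature, we will image by differential interference contrast. Nothing will be rinsed or blotted.

Protein content. We will label 17 µM vimentin with a tenfold molar excess of FITC for 15 minutes, desalt it and mix it 1:4 with unlabelled protein. This mixture will be assembled identically and imaged by fluorescence.

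Zinc staining. We will add 1 mM Zinquin acid before the coverslip, exciting at 351/364 nm and collecting at 450–520 nm. The dye detects both free and bound zinc. On a parallel slide, formed fibres will receive 2 mM of the chelator TPEN before Zinquin, a treatment that disorganizes them and lowers the signal.

Association in solution. Separate portions will be incubated for 1 hour with or without 500 µM ZnCl2 and spun at 100,000 g for 30 minutes at 4 °C. Comparing pellet with supernatant will measure association rather than shape, since aggregates and filaments both sediment.

Interpretation. We will draw no conclusions about internal packing, which light microscopy cannot resolve. Fibres may be lost during grid preparation, or glass and shear may draw irregular aggregates into fibres, but pelleting detects association in either case. We will report the zinc conditions from slides and pellets, and spend the EM sessions on the NaCl reference.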